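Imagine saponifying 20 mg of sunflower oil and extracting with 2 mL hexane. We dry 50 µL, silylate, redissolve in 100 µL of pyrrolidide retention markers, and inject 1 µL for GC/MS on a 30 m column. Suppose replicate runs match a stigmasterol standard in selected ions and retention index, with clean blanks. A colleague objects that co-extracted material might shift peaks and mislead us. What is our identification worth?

The colleague's objection depends on how much material reaches the column. Saponification converts the triglycerides to soaps and glycerol, which largely stay out of the hexane. At roughly 1% unsaponifiable matter, the oil supplies about 200 µg. Taking one fortieth and injecting one hundredth of that delivers about 50 ng, spread over many compounds, including roughly 1 ng of stigmasterol. Appreciable shifts from overloading generally need tens to hundreds of nanograms in a neighbouring peak, so they are unlikely here. The co-injected markers also correct for general drift, and a shifted impostor would still have to show the right ions.

The handling could, in principle, alter the analyte. However, alkali simply releases stigmasterol from its esters and does not create its side-chain double bond from sitosterol. Hexane extraction and drying leave this involatile sterol essentially intact, and silylation caps its hydroxyl group. The pyrrolidides are tertiary amides with no active hydrogen, so they neither consume the reagent nor strip the silyl group. Moisture or an active inlet could reduce the derivative's signal, but would not create a matching peak. Clean blanks argue against contributions from solvents, plastics, markers or carryover.

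An isomer is the remaining possibility. The stigmasterol TMS ether has a molecular ion at m/z 484 and fragments including 394 and 255. The avenasterols share its mass but differ in retention and fragmentation. Its C-24 epimer, poriferasterol, would probably not be resolved, but is an implausible substitute in a seed oil where stigmasterol normally makes up several percent or more of the sterols.

The identification is therefore sound. Reproducible agreement with an authentic standard in retention index and selected ions supports reporting stigmasterol with confidence, and co-extracted material at this loading gives no good reason to doubt it. The result covers free and originally esterified stigmasterol together.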